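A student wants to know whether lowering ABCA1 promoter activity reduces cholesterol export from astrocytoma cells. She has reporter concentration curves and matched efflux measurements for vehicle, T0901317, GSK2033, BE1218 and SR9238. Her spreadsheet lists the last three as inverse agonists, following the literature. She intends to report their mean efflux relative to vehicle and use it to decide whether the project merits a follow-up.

Question 1. Why might that mean mislead?

It may mix opposite treatments. Despite their shared label and scaffold, BE1218 can partly activate this reporter while GSK2033 and SR9238 repress it.

Question 2. How should she form groups?

She should calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle) from her reporter data at the efflux dose. Only clearly negative ligands enter the lowered group, with inducers analysed separately.

Question 3. What would strengthen an inducer assignment?

SRC1 coactivator recruitment to LXRβ would support it. Published evidence is thin, so her own curves take precedence.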